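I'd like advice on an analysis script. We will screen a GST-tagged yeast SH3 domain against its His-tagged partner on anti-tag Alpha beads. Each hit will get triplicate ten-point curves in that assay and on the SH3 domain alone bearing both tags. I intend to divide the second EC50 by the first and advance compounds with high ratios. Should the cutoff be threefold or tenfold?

Before choosing, ask what a ratio of one would mean. A selectivity ratio assumes that the reference assay is blind to the activity you want. When the target appears in both assays, a single binding event may set both potencies, and a good compound scores as unselective.

Your SH3 domain is on both sides of the division. In HTRF, authentic binders can inhibit a dual-tagged target, conceivably by altering contacts between GST-linked molecules. For your beads this is only a suspicion, but either cutoff would eliminate such compounds, however tight the triplicates.

Don't let the script call an artefact from partner-free activity, even at equal potency. Give it a third curve, from His-tagged GST. Set the dual-tagged domain to match the primary signal, and use His-GST at that concentration with the same beads and buffer. The script should return "reject" when His-GST is inhibited at concentrations comparable to the primary, and "hold" when that curve is missing. When His-GST is flat, it should return "advance" whatever your original ratio says. Since aggregation or unfolding of the domain could also pass this filter, send the advancing compounds for direct binding measurements by SPR on the SH3 domain without GST.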